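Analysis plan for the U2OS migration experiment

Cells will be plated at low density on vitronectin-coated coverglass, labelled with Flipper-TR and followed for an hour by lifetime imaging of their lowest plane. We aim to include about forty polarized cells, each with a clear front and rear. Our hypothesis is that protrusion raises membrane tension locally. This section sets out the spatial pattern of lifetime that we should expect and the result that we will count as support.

Most people would first subtract centre from edge, but we expect a 1–2 µm high-lifetime rim even at retracting edges. It also survives actin arrest in micropatterned HeLa, so that peak alone cannot show protrusive tension. Behind protrusions, we expect a roughly linear decline over about 10 µm. We will profile at least that far from protruding and retracting edges, exclude the outer 2 µm and fit slopes, then repeat in cells still spread after 30 min in 1 µM latrunculin A. We will count as support a protrusion-linked slope that disappears with treatment.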